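Tetramer staining is meant to count T cells that recognise one antigen, by binding their receptors. I read that in tumours, after vaccination against a self antigen, it can miss impaired cells, probably because their receptors are too sparse or weak. The population then looks more functional than it is.

Fluorescent reporter viruses have a similar weakness. Infected cells fuse, die and go dark, sometimes while still attached, so the most advanced infections get scored as uninfected. Clusters of stained nuclei give them away. In both cases, badly affected cells lack the signal that would get them counted.

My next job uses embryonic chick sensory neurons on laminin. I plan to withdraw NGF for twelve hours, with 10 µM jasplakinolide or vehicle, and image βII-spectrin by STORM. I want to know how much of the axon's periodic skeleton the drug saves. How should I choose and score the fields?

Spectrin would be my tetramer or reporter, and any stretch without it would be my invisible cell. By picking well-stained fields I could overrate the drug.

In mouse DRG axons, withdrawal disorders spectrin without reducing its coverage, whereas this dose keeps most regions periodic but empties some stretches. Nobody knows why, and for chick it is only a suspicion. A drug-only group with NGF, compared with vehicle, should settle it.

I'll select axons by βIII-tubulin alone, then report the spectrin-positive fraction of their length from widefield images and, separately, periodicity from STORM. I'll sample distally, since even healthy mouse axons appear poorly periodic proximally, and confirm that zone in my untreated chick cultures.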